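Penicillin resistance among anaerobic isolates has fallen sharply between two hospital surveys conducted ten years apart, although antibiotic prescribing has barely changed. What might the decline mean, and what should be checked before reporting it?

My first suspicion would be a change in what was sampled or how it was tested. A real decline is possible, but with steady prescribing it needs good evidence. I would check these, in order:

- Compare the species mix. Bacteroides fragilis group isolates are nearly all penicillin resistant, so fewer abdominal specimens, or more Cutibacterium and anaerobic cocci identified since MALDI-TOF arrived, will lower the pooled rate. Check too whether Bacteroides is still tested against penicillin.
- Check the breakpoints. CLSI and EUCAST differ, and EUCAST has revised its anaerobe criteria. Reinterpret both sets of raw MICs using one version.
- Compare methods, including medium, inoculum, incubation and whether beta-lactamase positives were automatically called resistant. Poor growth can mimic susceptibility. So can a switch from agar dilution to gradient strips, which tend to read penicillin MICs lower in fastidious anaerobes.
- Keep only the first isolate of each species per patient, and look for changes in wards served or selective testing.

The quickest test is to compare MIC distributions species by species. If those are unchanged, case mix or interpretation explains the fall. If they have shifted, retest stored isolates from both periods side by side by agar dilution. Include the apparently susceptible ones, since confirming only resistant isolates cannot reveal missed resistance.

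A decline that survives this could reflect strain replacement or changes in community prescribing. Report it by species with denominators and confidence intervals, or, if the surveys cannot be harmonised, as a difference of uncertain cause.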